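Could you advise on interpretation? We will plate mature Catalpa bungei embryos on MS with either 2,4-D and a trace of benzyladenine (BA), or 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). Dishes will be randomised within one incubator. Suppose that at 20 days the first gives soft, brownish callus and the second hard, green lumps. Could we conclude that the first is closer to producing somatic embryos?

Randomising takes care of shelf position, so I wouldn't worry about that. My concern is that you would be predicting a late outcome from early appearance. Rules of that kind are learned in particular species, and elsewhere they can rank the candidates backwards.

Softness may suggest the friable callus prized in other plants, but brown C. bungei callus from that medium dies on subculture. The green, compact tissue is what later gives embryogenic callus, so you would be discarding your useful cultures. This is known from one genotype, and remains unexplained.

Score each colour separately, and keep the green callus from the BA-rich medium. Give it 16-hour days on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Afterwards, move yellow-green pieces to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and confirm that embryogenic callus forms there and yields embryos after further transfer.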